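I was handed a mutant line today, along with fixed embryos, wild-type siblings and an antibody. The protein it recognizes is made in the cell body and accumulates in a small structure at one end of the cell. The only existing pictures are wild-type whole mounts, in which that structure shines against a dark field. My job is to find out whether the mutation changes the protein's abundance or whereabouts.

Most people would reach for a fluorescent secondary, and its sharp, roughly linear signal tempts me too. But what could it show? Faulty transport might still light up the destination, and the cell body is already dark in wild type. I could get matching pictures from very different cells.

So I need detection suited to the faint pool. Once the primary is washed, postfixed and reblocked, I'll use biotinylated secondary at 1:250 overnight in the cold. Next comes avidin with biotinylated peroxidase, each 1:100 without azide, premixed for 20 minutes and applied for 25. Last is fluorescent tyramide at 1:50 for about 20 minutes, with washes between stages and a cold buffer stop.

Wild type goes first, until I see convincing cell bodies short of plateau. Then everything gets identical development. I'll only believe signal that drops in target-deficient and no-primary embryos.

I can't assume this works for my protein, so I'll run the ordinary stain alongside, which also covers the destination. Since amplification is nonlinear, my conclusion will be "more" or "less."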